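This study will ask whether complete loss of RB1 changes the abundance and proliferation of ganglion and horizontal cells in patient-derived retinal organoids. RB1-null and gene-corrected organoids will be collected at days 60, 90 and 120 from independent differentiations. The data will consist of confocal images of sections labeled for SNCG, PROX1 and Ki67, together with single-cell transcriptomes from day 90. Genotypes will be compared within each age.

**Classification rule.** No SNCG+ or PROX1+ cell will be scored as a neuron until a cone marker has been read in that same cell. Proliferating cone precursors express both markers in RB1-null organoids, including patient-derived ones. Conventional double labeling with Ki67 therefore suggests neuronal expansion while sequencing shows reduced ganglion and horizontal fractions.

**Transcriptomes.** Doublets will be removed and clusters annotated from many genes. SNCG and PROX1 expression will then be examined in the proliferating cone cluster.

**Marker selection.** Because RXRγ reveals co-expression but is not a validated count correction, it will be adopted only if it labels the tumor-like cells and spares ganglion and horizontal cells in corrected organoids. Otherwise, CRX or OTX2 will be assessed against those criteria.

**Imaging.** Each counting section will receive DAPI, Ki67, the selected cone marker, and either SNCG or PROX1. Signals will be assigned to individual cells in z-stacks. Identity will not be inferred from neighboring sections or from apical or basal location.

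**Scoring.** Lineage-positive cells that carry the cone marker will form a separate class. Those without it will be recorded as candidate neurons. An additional panel including VSX2 will flag cycling VSX2+ candidates as likely progenitors. This matters particularly in early samples, since cycling SNCG+ cells and progenitors increase before cycling cones do.

**Outcomes.** For each lineage marker, the overlap will be calculated as cells positive for both lineage and cone markers divided by all lineage-positive cells. The Ki67+ fraction will be given within each class. Numbers per organoid will be estimated from systematically sampled sections, since tumor growth can lower a population's percentage without reducing its size.

**Interpretation.** An excess in the cone-positive class will be attributed to cone precursors, and an excess of cycling VSX2+ candidates to likely progenitors. An increase in candidate ganglion or horizontal cells will be reported only if numbers per organoid remain above control values after both groups are set aside.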